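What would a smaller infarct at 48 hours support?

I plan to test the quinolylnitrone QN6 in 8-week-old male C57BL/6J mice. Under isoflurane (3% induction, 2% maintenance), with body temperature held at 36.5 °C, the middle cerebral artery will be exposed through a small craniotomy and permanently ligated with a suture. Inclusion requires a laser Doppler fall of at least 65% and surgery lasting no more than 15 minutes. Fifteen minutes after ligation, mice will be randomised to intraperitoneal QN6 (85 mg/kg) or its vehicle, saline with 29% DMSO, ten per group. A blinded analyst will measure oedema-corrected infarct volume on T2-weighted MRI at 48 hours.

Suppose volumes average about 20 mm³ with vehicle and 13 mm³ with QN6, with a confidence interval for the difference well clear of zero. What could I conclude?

Let's follow a neuron at the edge of the artery's territory. First the mouse receives isoflurane, and the skull is opened nearby. Drilling heat or handling could injure our neuron before the suture is tied, and that injury would look bright on T2 too. But a small craniotomy typically damages a shallow patch, roughly a cubic millimetre or less, against our 7 mm³ difference. It also happens before randomisation, so both groups carry it. Surgical injury would have to be a large share of the lesion, and respond to QN6, to mislead us. That is unlikely with short surgery and a confirmed fall in flow.

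Now the artery is tied. Cells in the core depolarise within minutes, while ours survives on collateral flow, enduring waves of depolarisation and oxidative stress for hours. An injection at fifteen minutes reaches it while it can still be saved. DMSO arrives too and may be protective itself, but both groups receive it, so we are measuring what QN6 adds.

Then the mouse wakes and leaves temperature control. If QN6 cooled it by a couple of degrees for hours, our neuron could benefit. Nothing here suggests that it does, and it would still be an effect of treatment, although postoperative temperatures would help with any claim about mechanism.

By 48 hours, our neuron's fate is largely settled. The lesion is well defined on T2, and the oedema correction guards against counting reduced swelling as saved tissue. Some later death remains possible.

We can therefore conclude that QN6 at 85 mg/kg, given fifteen minutes after permanent occlusion, reduces 48-hour infarct volume by about 7 mm³, or 35%, relative to vehicle in young male mice. That is sound evidence of early tissue protection in this model. Lasting protection, functional benefit, later dosing and an antioxidant mechanism would each need their own experiment.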